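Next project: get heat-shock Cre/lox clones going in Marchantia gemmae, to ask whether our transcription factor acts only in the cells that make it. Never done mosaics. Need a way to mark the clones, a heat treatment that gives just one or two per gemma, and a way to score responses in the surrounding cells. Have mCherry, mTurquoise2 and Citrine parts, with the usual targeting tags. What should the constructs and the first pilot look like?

I'd make one switch that turns on both the factor and a clone marker.

1. Build proMpEF1α driving a loxP-flanked membrane mTurquoise2 and terminator, followed by your factor, 2A and nuclear triple mCherry. Single mCherry, even ER-targeted, may leak into neighbours and inflate clones. That's uncertain in Marchantia, so check that red cells lose mTurquoise2 as they grow. Add proMpHSP17.8A1 driving Cre, with an intron to prevent bacterial recombination.
2. Read responses with a target promoter driving nuclear triple Citrine, ideally in a knockout background.
3. Heat freshly plated gemmae at 37°C for 0, 10, 20, 40 and 60 minutes, using 20 each from several lines. Float sealed plates for reproducible heating.
4. Count clones at 48 hours, choosing a dose averaging about one and lines with none unheated.
5. Measure Citrine by cell distance from isolated clones, against heated mCherry-only controls.

If neighbours respond, a fluorescent fusion will help distinguish protein movement from a relayed signal.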